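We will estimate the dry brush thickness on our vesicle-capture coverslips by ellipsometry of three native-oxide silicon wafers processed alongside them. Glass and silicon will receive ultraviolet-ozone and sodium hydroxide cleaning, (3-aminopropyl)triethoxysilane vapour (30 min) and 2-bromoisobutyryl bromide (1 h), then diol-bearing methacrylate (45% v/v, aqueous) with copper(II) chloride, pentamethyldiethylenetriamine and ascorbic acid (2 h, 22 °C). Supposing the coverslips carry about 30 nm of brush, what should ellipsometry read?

Let's follow the film upward from the surface. Cleaning leaves hydroxylated, silica-like surfaces on both materials. Sodium hydroxide can etch silicon, but we would need appreciable roughening to disturb a 30 nm measurement, and a normal cleaning treatment that leaves the wafers mirror-like is unlikely to do that. Aminosilane then anchors to both surfaces, and the acid bromide converts accessible amines into initiators, leaving roughly 1 nm of material.

Could glass and silicon end up with different initiator densities? Somewhat, but growing chains crowd each other and only a fraction of initiators produce long chains. We would need a substantial shortage on one surface to change the thickness greatly, which shared treatment makes unlikely. Both then see the same monomer, catalyst and reductant for the same time. Monomer is in vast excess, the buried substrate has little influence on growth, and rinsing removes catalyst and any free polymer while leaving the grafted chains.

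Finally, we convert reflected polarisation into thickness. Counting oxide and initiator as polymer would add roughly 2–3 nm, and the diol brush can take up a little water from humid air. Both are modest offsets that we can remove by measuring an initiator-only wafer and drying under nitrogen.

We should read about 30 nm of dry brush, give or take a few nanometres as a rough estimate, using a silicon, oxide and polymer model with a polymer refractive index near 1.5. The companion wafers are a reasonable proxy for the coverslips.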